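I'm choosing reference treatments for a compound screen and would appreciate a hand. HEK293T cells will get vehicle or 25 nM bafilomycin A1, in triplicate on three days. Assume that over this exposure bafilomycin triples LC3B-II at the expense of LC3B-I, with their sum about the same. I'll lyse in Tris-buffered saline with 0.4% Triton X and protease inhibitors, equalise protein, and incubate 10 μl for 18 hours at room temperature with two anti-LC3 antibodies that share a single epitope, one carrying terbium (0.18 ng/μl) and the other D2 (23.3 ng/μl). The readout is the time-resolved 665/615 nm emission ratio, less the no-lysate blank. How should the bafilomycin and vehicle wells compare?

The obvious expectation is that the bafilomycin wells will read higher, because they contain three times as much LC3B-II.

What could undo that is signal from LC3B-I. The antibodies presumably recognise both forms, and if both contributed equally, you would be measuring total LC3B. Since the total stays about the same, bafilomycin and vehicle would then be indistinguishable.

For that to happen, though, LC3B-I would have to hold a terbium donor and a D2 acceptor within roughly 10 nm of each other. Your antibodies share one epitope, so each LC3B molecule can carry only one of them. LC3B-I is soluble and largely monomeric, so binding to it does not create a FRET pair. Chance proximity adds little: even the more abundant D2 antibody is only at roughly 150 nM, which puts its molecules about 200 nm apart, and the blank removes most of that background. LC3B-II, by contrast, is concentrated on autophagosomal membranes, and copies that remain together in the lysate can bring donor and acceptor side by side. LC3B-I can occupy some antibody, but with total LC3B unchanged, the overall demand for antibody is similar in both groups. What bafilomycin changes is the share of bound antibody that has a close neighbour.

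So the obvious reading holds. The bafilomycin wells should give a clearly higher blank-subtracted 665/615 ratio than vehicle on each of the three days. The increase need not be exactly threefold, since FRET depends on how densely LC3B-II is packed as well as on its amount, but 25 nM bafilomycin is a suitable positive reference for LC3B-II accumulation in your screen.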